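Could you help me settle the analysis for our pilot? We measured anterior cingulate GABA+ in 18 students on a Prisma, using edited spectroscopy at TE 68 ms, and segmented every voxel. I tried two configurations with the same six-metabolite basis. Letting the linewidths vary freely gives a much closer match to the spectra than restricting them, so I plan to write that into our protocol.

Check what those free linewidths are covering first. Your basis lacks macromolecules, so GABA may have widened to take in both them and a separate feature at 3.2 ppm. That improves the match while blurring real differences between students.

For both configurations, plot the mean GABA component and baseline against the mean data. Choose the one that keeps GABA away from 3.2 ppm without lifting the baseline under 3.0 ppm, even if obvious residual peaks remain. Correlation with grey matter fraction provides a second test in large cohorts, but 18 people are too few.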